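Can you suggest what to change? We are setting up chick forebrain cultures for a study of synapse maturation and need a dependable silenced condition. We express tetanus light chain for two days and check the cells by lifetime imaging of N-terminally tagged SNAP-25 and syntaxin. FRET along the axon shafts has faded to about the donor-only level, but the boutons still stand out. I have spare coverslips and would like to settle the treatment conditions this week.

Most people would raise the dose, but your pattern is what successful cleavage should produce. Losing VAMP2 clears post-fusion complexes from shafts, while SNAP-25 and syntaxin stay associated in boutons, probably as binary complexes. Expect roughly a tenth of donor to remain bound.

At matched acceptor levels, calculate the untreated bouton-minus-shaft bound fraction and compare it with your silenced boutons. They should be similar, though this needs checking in chick. Stain the spare coverslips for intact VAMP2. If it is gone, keep your conditions, and never count those boutons as zero binding.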